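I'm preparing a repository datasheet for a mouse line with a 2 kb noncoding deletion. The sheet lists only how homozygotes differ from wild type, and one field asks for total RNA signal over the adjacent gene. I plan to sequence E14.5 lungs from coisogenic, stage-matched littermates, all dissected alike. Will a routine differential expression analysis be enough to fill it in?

RNA-seq counts arise by fragmenting transcripts and tallying the pieces over each gene. They can therefore include extended transcripts created by a deletion, as occurs at mouse Hotair. That becomes a problem when a neighbor's change is used to infer what the intact locus normally regulates.

Your sheet asks only what the allele does, and your matched littermates answer that whatever the mechanism. Count reads, normalize, and test genotype across biological replicates. Enter the fold change and confidence interval as this allele's effect in E14.5 lung.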